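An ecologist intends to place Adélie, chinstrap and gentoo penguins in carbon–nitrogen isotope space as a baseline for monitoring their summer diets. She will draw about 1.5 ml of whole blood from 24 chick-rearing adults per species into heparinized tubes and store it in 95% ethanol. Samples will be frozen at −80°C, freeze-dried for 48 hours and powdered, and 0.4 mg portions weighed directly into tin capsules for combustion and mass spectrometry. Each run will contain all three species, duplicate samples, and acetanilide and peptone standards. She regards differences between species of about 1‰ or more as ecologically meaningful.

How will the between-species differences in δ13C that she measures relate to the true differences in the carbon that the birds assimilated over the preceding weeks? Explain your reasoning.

Whole-blood carbon is mostly in red-cell and plasma protein, and in a penguin it reflects food assimilated over roughly the past month or two. Its δ13C is offset from that of the diet, but the offset should be very similar in three closely related species at the same breeding stage.

The samples are burned without lipid extraction, which deserves a thought because lipid is roughly 6‰ lower in δ13C than protein. To create a false 1‰ difference, lipid would have to supply about a sixth more of the total carbon in one species than in another. Bird whole blood contains only a few percent lipid by dry mass. Even a gap of two or three percentage points in lipid's share of the carbon would shift the comparison by only about 0.1–0.2‰, which is close to analytical precision.

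Handling should also preserve the differences. Heparin adds a fraction of a milligram to roughly 300 mg of blood solids. Freeze-drying removes the ethanol, and any small storage shift will be shared by all three species. Mixing species within runs keeps instrument drift from appearing as a species effect, and with an individual standard deviation of, say, 0.5‰, 24 birds each gives a standard error of about 0.15‰ on a difference.

Her measured differences should therefore closely match the true differences in assimilated carbon, in both direction and size, to within a few tenths of a per mil.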